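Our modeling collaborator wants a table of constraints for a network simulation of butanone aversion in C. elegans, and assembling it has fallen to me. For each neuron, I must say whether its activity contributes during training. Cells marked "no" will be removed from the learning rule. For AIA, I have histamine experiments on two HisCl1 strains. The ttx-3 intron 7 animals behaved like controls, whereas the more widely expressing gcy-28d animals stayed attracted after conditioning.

Entering "no" on the strength of the more selective strain could delete a real part of the circuit. A neuron with backup can look dispensable when silenced alone, and the model would then assign its work to other cells. Yet the gcy-28d defect alone cannot justify "yes."

The missing measurement is gcy-28d silencing with AIA exempted. I will request sense and antisense HisCl1 constructs under the long ins-1 promoter, coinjected at equal concentrations into that strain. We should train these animals beside the parent strain, with and without odor and histamine, and see whether they regain learning on the drug. We also need GFP knockdown from the same promoter to reveal effects outside AIA, bearing in mind that ASI is difficult to score.

If learning recovers, my entry will read "contributes, probably redundantly, partners unknown." I will add that ttx-3 might simply silence less effectively, so the simulation should allow either explanation. The entry will cover aversive butanone learning only. Until we have that answer, AIA stays in the model.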